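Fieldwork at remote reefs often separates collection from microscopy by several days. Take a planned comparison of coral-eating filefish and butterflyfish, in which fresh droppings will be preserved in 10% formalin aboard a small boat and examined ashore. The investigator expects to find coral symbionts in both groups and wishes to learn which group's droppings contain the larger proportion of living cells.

It is tempting to rule out viability dyes for preserved droppings, but doing so leaves an answerable question unanswered. Symbiodiniaceae fixed alive in 10% formalin stay golden-brown in trypan blue; those that had already died take up the blue.

Homogenize and filter the material, then stain it with 0.16% dye for five minutes beside identically fixed and stored healthy and heat-killed controls. For each fish, brown/(brown + blue) estimates the proportion alive at fixation. It does not measure gut survival, since fully digested cells go uncounted. Compare the groups using this ratio, and reserve unfixed droppings for demonstrating growth.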